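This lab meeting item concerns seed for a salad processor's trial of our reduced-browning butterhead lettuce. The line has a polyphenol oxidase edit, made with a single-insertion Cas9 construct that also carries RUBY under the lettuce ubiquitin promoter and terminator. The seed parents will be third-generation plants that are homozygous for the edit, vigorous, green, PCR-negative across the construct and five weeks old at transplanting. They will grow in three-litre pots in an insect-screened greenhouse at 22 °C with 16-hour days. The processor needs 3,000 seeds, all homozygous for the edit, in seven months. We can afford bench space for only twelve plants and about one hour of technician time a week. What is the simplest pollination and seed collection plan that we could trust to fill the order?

Lettuce pollinates itself as the style pushes through the anther tube, so leaving the plants alone is our natural starting point. We need 3,000 / 12 = 250 seeds per plant. At a modest ten seeds per flower head, that is 250 / 10 = 25 heads, and a healthy plant makes far more.

Could RUBY spoil that? Heavy pigment production draws on tyrosine and might burden growth or fertility, and green leaves alone could mean silencing. But our parents are also PCR-negative across a single-insertion construct, so the reporter and Cas9 should both be gone. Their vigour and descent through successive seed generations also argue against a serious penalty from the edit or tissue culture.

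Could stray pollen break homozygosity? Lettuce pollen is not appreciably windborne, the screens exclude insects, and crosses among our twelve would still carry the edit on both chromosomes. Bags would add work and trap moisture for little gain.

Time is the remaining question. Butterheads can be slow to bolt, but 16-hour days at 22 °C favour flowering without the heat that impairs seed set. We would expect flowers roughly two to three months after transplanting and ripe seed about three weeks later, comfortably inside seven months even counting the nursery stage. Three-litre pots are adequate for such a small yield, and nothing here calls for gibberellin.

So we grow all twelve, stake the stalks and let them self, unbagged, with routine watering and feeding. Once the heads show white fluff, we use the weekly hour to shake ripe seed into labelled paper bags for three or four weeks, then dry, clean and count it. We can be highly confident of exceeding 3,000 homozygous seeds before the deadline.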